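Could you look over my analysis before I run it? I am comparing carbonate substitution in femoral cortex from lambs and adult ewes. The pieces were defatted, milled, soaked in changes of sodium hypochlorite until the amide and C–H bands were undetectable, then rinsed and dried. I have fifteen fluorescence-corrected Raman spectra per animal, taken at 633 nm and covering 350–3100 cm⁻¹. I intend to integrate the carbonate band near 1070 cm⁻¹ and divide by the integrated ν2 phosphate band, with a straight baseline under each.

Your powders were treated with hypochlorite until the protein bands disappeared, and that makes your plan sound. In intact bone, the organic matrix adds a shoulder near 393 cm⁻¹ to the ν2 band. Integrating it lowers the carbonate-to-phosphate ratio, while anchoring a baseline on it removes real phosphate signal. Such spectra need a fit with four phosphate Gaussians and a fifth, organic one that is left out of the sum. Your preparation has removed the source of the shoulder, so you can integrate directly.

1. Overlay the mean spectra of the two age groups and confirm that 370–378 and 495–505 cm⁻¹ lie on plain background.
2. For each spectrum, subtract a straight line through the mean intensities in those two intervals.
3. Integrate from 375 to 500 cm⁻¹. The maxima near 428 and 450 cm⁻¹ both belong to ν2 phosphate, so treat the whole envelope as one area.
4. Integrate the carbonate band above its own local baseline, using identical limits for all animals.
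5. Divide the carbonate area by the ν2 area in each spectrum. Average the fifteen ratios for each animal, and compare the groups with animals as the replicates.
6. Record the full width at half maximum of ν1 phosphate near 960 cm⁻¹. Relative ν2 area rises as crystallinity falls. That effect is probably small between bones, but the widths will show whether your lambs and ewes differ appreciably.

Describe the hypochlorite treatment in your methods and report the results as ratios for deproteinised mineral. They may not match values obtained by direct integration of untreated bone, where the denominator includes some matrix signal.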